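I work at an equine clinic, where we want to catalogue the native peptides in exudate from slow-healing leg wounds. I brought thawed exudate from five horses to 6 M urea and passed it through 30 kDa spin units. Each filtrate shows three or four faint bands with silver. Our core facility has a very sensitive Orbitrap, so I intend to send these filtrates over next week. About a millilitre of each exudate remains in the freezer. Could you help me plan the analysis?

Hold the shipment and thaw some exudate first. Filtration with only urea leaves many peptides unrecovered, and even a sensitive instrument cannot identify what never reached the tube.

1. From one horse, prepare three mixtures of 100 µL exudate and 300 µL fresh 8 M urea in 10 mM Tris, pH 7.4. They should contain, respectively, no additive, 0.05% RapiGest, and 0.1% trifluoroacetic acid, as final concentrations. This is the step that matters most.
2. Leave them for half an hour at room temperature, then centrifuge for another half hour at 14,000 g in buffer-rinsed 30 kDa regenerated cellulose units. Combine each filtrate with a 100 µL buffer wash.
3. Compare silver-stained Tricine lanes. If either additive fills out the pattern, your faint bands understated the exudate.
4. Acidify, desalt and submit all three without digestion, requesting a nonspecific search. Prepare all five horses in whichever buffer yields the most unique peptides.

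These conditions have limited support and may behave differently in horse exudate, so keep the urea control in your pilot.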